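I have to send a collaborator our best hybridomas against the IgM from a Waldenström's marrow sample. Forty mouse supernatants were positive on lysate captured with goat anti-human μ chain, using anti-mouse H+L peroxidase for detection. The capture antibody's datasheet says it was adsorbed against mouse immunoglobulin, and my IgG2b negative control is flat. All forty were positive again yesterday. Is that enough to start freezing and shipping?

Freeze them, but hold the shipment. Whatever the datasheet says about adsorption, anti-human μ serum can still trap mouse IgM, and your conjugate would then flag irrelevant IgM producers on every repeat. An IgG2b control cannot expose that. Reports are scarce, so try an unrelated mouse IgM on your coat without lysate.

Next, assay the forty with protein G-HRP, which is blind to IgM. Switch to F(ab')2 capture, or the goat antibody itself will give signal. Advance clones that remain positive only when lysate is present, and check the dropouts' isotypes for poorly detected IgG.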